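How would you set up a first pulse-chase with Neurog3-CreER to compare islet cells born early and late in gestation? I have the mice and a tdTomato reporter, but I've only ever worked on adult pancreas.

I'd give separate groups of pregnant females one tamoxifen dose at E12.5 or E15.5 and collect both at E18.5. Neurog3 is expressed briefly as cells commit to an endocrine fate, so each pulse marks a cohort born over roughly the next day or two. Add E9.5 if you want the first wave, which is sparse and mostly makes glucagon cells.

Cross Neurog3-CreER males to homozygous reporter females, check plugs each morning, and call noon that day E0.5. Weigh females at plugging and before dosing, since a gain above 2 g usually means pregnancy. Dissolve tamoxifen at 10 mg/ml in corn oil and gavage about 75 mg/kg, with training from your animal staff and protocol approval. If the cohorts overlap too much, use 4-hydroxytamoxifen at around 25 to 40 mg/kg for a shorter pulse.

Pilot one litter per time point and an oil-only litter, because sensitive tomato reporters can recombine without drug. Also collect a litter 24 to 36 hours after each dose to see what you initially labeled. Expect partial labeling, then aim for at least three litters per group. Fewer red cells at one age could reflect weaker CreER expression as well as fewer cells being born, so stain both ages side by side for CreER if you want to compare cohort sizes.

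The embryonic pancreas is easiest to find by lifting out the stomach, spleen and duodenum together. Take tail tissue for genotyping, fix in 4% PFA for two to four hours at 4 °C, sink in 30% sucrose and cryosection throughout. Tomato survives this without an antibody. Stain for insulin, glucagon, somatostatin and pancreatic polypeptide, and score a few hundred red cells per embryo where possible. Report each type as a fraction of labeled cells, averaged by litter. Earlier pulses should favor alpha cells, with more beta and delta cells later.

At E18.5 the late cohort is also younger, so comparing maturity needs equal chase times or an adult endpoint. For adults, have foster mothers ready for cesarean delivery, because tamoxifen often disrupts labor. Progesterone at half the tamoxifen dose can help if you lose pregnancies earlier.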